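## Re-inducing Xenopus after one week

When collecting Xenopus laevis eggs, people usually rest females for three months between hCG inductions and expect an early repeat to give fewer eggs. In fact, a rested female re-induced after seven days lays about as many eggs as she did the first time, although clutches vary too much to exclude a small loss. One guess at the reason is that the ovary holds oocytes at every stage, so one ovulation does not exhaust the supply.

To get more eggs per female, give 500 U hCG, repeat seven days later, and then keep the usual three-month rest. This gives nearly twice the eggs per cycle, with no detectable depletion or loss of weight gain over 21 months. The cost is an extra procedure and a higher corticosterone peak: secretion roughly doubles after the second ovulation, compared with a rise of about half after the first. It is back at baseline by the next cycle.

This holds for freely fed females, starting at about three years old, that lay into saline. It isn't established for squeezing, natural mating, older or less well-fed females, other doses or intervals, longer use, or X. tropicalis.

## Cleavage in the second clutch

The proportion of eggs that cleave is lower in the second clutch, averaging about two-thirds of the first week's proportion. Whether re-induction causes this is less certain than the steady yield. Chance or differences in day and sperm could explain it, and second clutches do not differ clearly from those of females induced once per cycle. The size of the gap in colonies with high fertilisation rates isn't established, nor is the effect on development beyond cleavage.

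Check it in your own colony. With ethical approval, re-induce several females on day seven alongside rested females and fertilise all clutches with the same sperm. Keep clutches separate, and compare egg counts and cleavage over several sessions.

If cleavage falls short, the first thing to try is a margin: budget for two-thirds of the first week's cleavage proportion and inseminate about 1.5 times as many eggs. Draw on several females, score cleavage early, and fertilise more eggs if needed. Whether these steps make up the shortfall isn't established, but they address poor cleavage whatever its cause.

## Choosing a schedule

If one clutch per cycle meets your needs with the colony size you want, stay with single induction. If you need more eggs or fewer frogs, induce twice. Use no extra margin if second clutches match those of your rested females. If egg counts or cleavage are consistently lower, plan with your own ratio or try a longer interval.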